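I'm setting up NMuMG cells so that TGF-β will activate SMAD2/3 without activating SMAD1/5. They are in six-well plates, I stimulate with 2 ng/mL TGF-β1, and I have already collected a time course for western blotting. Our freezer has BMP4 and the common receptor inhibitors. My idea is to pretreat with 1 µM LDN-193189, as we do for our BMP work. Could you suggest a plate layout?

Build the layout around two drugs used together: your 1 µM LDN-193189 and a very small amount of SB-431542. With LDN-193189 alone, expect a fainter but persistent phospho-SMAD1/5 band after TGF-β. Gentle TGFBR1 inhibition clears that band at doses that SMAD2 phosphorylation mostly tolerates.

Use eleven wells per replicate:

- Leave well 1 unstimulated.
- Give wells 2–9 TGF-β. Pretreat well 2 with vehicle and well 3 with LDN-193189.
- Pretreat wells 4 and 5 with 0.125 and 0.25 µM SB-431542.
- Pretreat wells 6 and 7 with those same doses plus LDN-193189.
- Pretreat well 8 with 10 µM SB-431542 to stop both branches.
- Give wells 10 and 11 BMP4, with and without LDN-193189, to verify your stock.
- Use well 9 to try 1 µM DMH1 with 0.25 µM SB-431542 as an alternative pairing.

Harvest at your time course's peak, probably near one hour, since the signal later fades unaided. Adopt the lower of the doses in wells 6 and 7 that makes phospho-SMAD1/5 match well 1 while phospho-SMAD2 still resembles well 2.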